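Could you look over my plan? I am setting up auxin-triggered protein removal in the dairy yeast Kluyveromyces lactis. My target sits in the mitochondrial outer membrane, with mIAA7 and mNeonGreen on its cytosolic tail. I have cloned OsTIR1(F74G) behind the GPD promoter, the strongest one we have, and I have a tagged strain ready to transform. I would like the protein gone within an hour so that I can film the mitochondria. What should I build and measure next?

The GPD promoter is what catches my eye. In Saccharomyces cerevisiae it depletes no better than the moderate ADH1 promoter, and it can leave more target after auxin while also degrading more beforehand. Membrane proteins can suffer this penalty, although the evidence covers few targets and may not transfer to your species.

First, make a moderately expressed receptor your lead construct, add a weakly expressed version, and keep GPD for comparison. ADH1 and RNR1 fill the first two roles in S. cerevisiae, but confirm promoter strengths in K. lactis.

Second, measure untagged cells (B) and your tagged strain without receptor (N). With F(0) as each receptor strain's untreated signal, basal loss is 1 − (F(0) − B)/(N − B).

Third, add 0.5 µM adamantyl-auxin to growing cultures and sample at 0, 15, 30, 60, 90 and 120 minutes. Calculate what remains as (F(t) − B)/(F(0) − B).

Finally, film whichever strain retains least at 60 minutes with tolerable basal loss. If all of them disappoint, do not assume that extra receptor copies will help.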